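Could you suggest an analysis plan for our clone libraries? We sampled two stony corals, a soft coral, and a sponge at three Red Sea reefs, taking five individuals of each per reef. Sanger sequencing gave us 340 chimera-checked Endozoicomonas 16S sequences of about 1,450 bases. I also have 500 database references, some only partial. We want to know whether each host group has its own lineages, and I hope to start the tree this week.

Each of your clones captured just one 16S copy, and Endozoicomonas can carry divergent copies within a genome. A pooled tree could split one symbiont into several lineages, creating or hiding host patterns. Chimera checks and high bootstraps will not protect you. The first three steps matter most.

1. Align your clones and references of at least 1,400 bases with individual copies from complete genomes. Find blocks that distinguish copies within a strain and recur across strains. Your clones alone cannot separate such copies from coexisting strains.

2. Use those positions to type every sequence, including the references. There is no established identity cutoff. Set ambiguous sequences aside.

3. Keep the type best represented among references. You might lose about a third, but that estimate rests on little evidence, so count losses per host. Analyze any other abundant type separately.

4. Realign using MAFFT Q-INS-i, with Hahella and Zooshikella as outgroups.

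5. Infer likelihood and parsimony trees with 1,000 bootstraps each, plus a Bayesian tree checked for convergence. Use GTR with gamma rates for the model-based methods.

6. Calculate pairwise relative Robinson-Foulds distances. For fully resolved trees with n tips, divide the number of splits found in only one tree by 2(n − 3). Even after filtering, about two-thirds may conflict.

7. Build a strict consensus and claim specificity only for surviving clades, preferably those spanning individuals, reefs, and studies.

8. Add partial references last. Remove other copy types, flag fragments missing the diagnostic positions, and use a naive Bayesian classifier trained on your clades at 80% confidence.

As a check, mark type and host on an unfiltered tree. Separation between copies of one strain cannot indicate different symbionts. Keep your conclusions to broad host groups, since distinguishing the symbionts of your two stony corals may require genomes.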